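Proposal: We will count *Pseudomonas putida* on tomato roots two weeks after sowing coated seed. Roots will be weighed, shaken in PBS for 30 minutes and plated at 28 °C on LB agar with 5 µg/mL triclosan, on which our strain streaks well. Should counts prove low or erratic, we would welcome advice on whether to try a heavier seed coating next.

Review: The plates were approved using cells with a different past from those that will be counted. Organisms bring their recent circumstances into a test, and a spell without food can lower performance afterwards. Yeast offers an example: the ADH2 promoter is strong in cells raised on ethanol, yet weak in cells that reach ethanol by exhausting their glucose, possibly because protein synthesis is then limited.

Here the shake in buffer is the lean spell and growth on triclosan is the test. Living cells might fail to form colonies, and you would blame the coating.

In *P. aeruginosa*, half an hour in PBS can sharply reduce colony formation on this agar without killing the cells. The mechanism is unknown, and the loss varies with strain and apparently with plating density. For *P. putida* this is only a suspicion, so test it before changing the coating. Split three independent cultures between PBS and LB broth for 30 minutes, then plate each on plain and triclosan LB. A shortfall confined to PBS followed by triclosan would confirm it. In that case, process roots quickly in cool LB throughout, or use Vogel–Bonner minimal agar without triclosan, first checking that your choice recovers the strain and suppresses root flora.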